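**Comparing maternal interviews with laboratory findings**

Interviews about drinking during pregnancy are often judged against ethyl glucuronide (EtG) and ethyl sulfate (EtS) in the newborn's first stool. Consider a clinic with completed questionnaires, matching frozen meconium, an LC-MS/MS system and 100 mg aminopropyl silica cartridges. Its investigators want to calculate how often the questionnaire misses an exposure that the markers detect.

Any error in the marker measurements will be blamed on the questionnaire, so the calculation depends on sample cleanup. Acid-base reasoning suggests eluting with 5% ammonium hydroxide or 5% formic acid in methanol. However, pKa values do not say where the matrix goes, and both eluents carry impurities into the collection vial.

Two choices provide the missing selectivity. First, **ammonia is delivered in acetonitrile**, which frees EtS but leaves EtG and impurities bound, possibly through hydrophilic interactions. Second, **formic acid is applied at two strengths**, so that impurities leave at 1% and EtG at 3%.

Make all solutions fresh, by volume.

1. Homogenize 200 mg meconium and deuterated standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge.
2. Condition the cartridge with 1 mL methanol followed by 1 mL of 1% aqueous formic acid.
3. Load the supernatant, rinse to waste with 1 mL methanol and apply vacuum for 3 minutes.
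4. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
5. Pass 1 mL of 1% formic acid in methanol and then 1 mL methanol to waste. Dry for 3 minutes.
6. Collect EtG separately in 1 mL of 3% formic acid in methanol.
7. Evaporate each fraction under nitrogen at 50 °C. Pooling the liquids would produce ammonium formate and suppress the signal.
8. Dissolve the residues, together if desired, in 100 µL of 0.1% aqueous formic acid.

The dilute acid wash is established only after the ammonia step, so the order must be preserved. Support for the procedure is limited to one laboratory and sorbent brand. The analyst should therefore trace both markers through all fractions of spiked meconium, reducing the wash strength or volume if EtG escapes. Concentrations from matrix-matched calibration can then be compared with the interviews.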